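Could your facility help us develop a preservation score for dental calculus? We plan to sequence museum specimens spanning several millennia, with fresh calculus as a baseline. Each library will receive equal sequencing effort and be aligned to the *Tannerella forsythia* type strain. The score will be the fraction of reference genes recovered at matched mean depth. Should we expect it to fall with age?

It may well fall, but your score assumes that the material being recovered is alike in every specimen. If the source of a signal changes along a series, differences between sources get attributed to the series itself. On strips that separate blood, protein yield is inexplicably higher next to the red cells, so pieces cut at different positions disagree even for one donor.

Your equivalent of cutting elsewhere is aligning another species. An older specimen dominated by a relative will leave reference genes uncovered however well its DNA survived. You would overestimate decay and might reject excellent material.

Ancient calculus often contains *Candidatus* Tannerella abscondita, which aligns to *T. forsythia* but largely lacks roughly 400 of its genes. These include prtH and forsylisin, which is why it can also be mistaken for an ancestor predating virulence. Before scoring anything, we should assemble and bin each library, add genomes from throughout the genus, and group them at 95% average nucleotide identity. We can then score each specimen against the core genes of its own species, excluding mixtures. Real dropout, to which AT-rich genes may be prone, should remain visible in that comparison.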